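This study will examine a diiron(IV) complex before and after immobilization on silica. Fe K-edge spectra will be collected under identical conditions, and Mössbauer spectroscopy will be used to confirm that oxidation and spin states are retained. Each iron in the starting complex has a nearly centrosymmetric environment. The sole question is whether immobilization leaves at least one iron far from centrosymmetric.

The analysis will be a direct comparison of pre-edge areas. Such a comparison becomes inadequate when a large area is used to choose between open and closed cores, because an asymmetric closed core with terminal hydroxide can be as intense as an open one. Our endpoint is local symmetry, and either structure would give the same answer to that question. A set of calculated topologies is therefore unnecessary.

We will normalize both spectra to the edge jump, subtract the rising edge by the same procedure, and integrate over the same energy interval. We will then divide the immobilized sample's area by that of the starting complex, carrying at least 10% uncertainty in each area into the ratio. Matching oxidation and spin states makes the starting complex an appropriate reference.

A difference within the uncertainty will be reported as no detectable change. If the area is much larger after immobilization, we will conclude that at least one iron is far from centrosymmetric.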